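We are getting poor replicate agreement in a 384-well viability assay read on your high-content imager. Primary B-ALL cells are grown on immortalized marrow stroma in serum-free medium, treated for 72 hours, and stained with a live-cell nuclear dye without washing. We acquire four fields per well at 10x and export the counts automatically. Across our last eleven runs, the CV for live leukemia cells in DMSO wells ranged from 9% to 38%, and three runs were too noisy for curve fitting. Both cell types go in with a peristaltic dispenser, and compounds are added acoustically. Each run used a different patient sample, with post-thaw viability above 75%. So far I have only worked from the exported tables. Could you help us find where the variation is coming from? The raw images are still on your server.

My first suspect is uneven cell distribution, from clumped leukemia cells or retracting stroma, which makes four fields unrepresentative and nuclei hard to count. The tables can't establish that, so start with DMSO images from the three failed runs and your best two, with segmentation outlines overlaid.

1. Look for stromal holes, dense aggregates and low stromal counts. Primary leukemia cells added in fresh serum-free medium can detach stroma. If you see this, try suspending them in assay medium conditioned on separate stroma for three days and spun clear, added as one third of the final well volume. It doesn't always work, so compare with fresh medium on your line. For clumping, also treat thawed cells with DNase I (100 µg/mL, 15 minutes), strain them, and seed stroma less densely on collagen or fibronectin.
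2. Check the outlines for merged cells, stromal nuclei counted as blasts, dead cells counted as live, and poor focus. Reanalysis may rescue these runs. In future, a dead-cell dye and CD19 staining would help.
3. Plot both cell counts as plate maps. Row stripes suggest dispenser tips, so clean or replace the cassette. Gradients in dispensing order suggest settling, so keep the suspension mixed. Edge effects call for better humidity and liquid-filled outer wells.
4. Check absolute counts. With only 100 cells per well counted, sampling alone gives a 10% CV. Good thaw viability doesn't guarantee 72-hour survival, so seed more for fragile samples.

If fields within a well disagree widely, image the whole well. Next run, also stain and image a few spare wells just after seeding. Early scatter implicates dispensing, while scatter appearing later implicates the culture.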